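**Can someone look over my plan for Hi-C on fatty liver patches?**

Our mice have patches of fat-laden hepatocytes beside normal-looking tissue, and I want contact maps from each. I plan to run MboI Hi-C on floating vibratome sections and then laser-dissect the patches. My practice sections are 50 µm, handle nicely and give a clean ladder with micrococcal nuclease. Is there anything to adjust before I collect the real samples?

Going ahead on that ladder would mean calling the tissue accessible when MboI will probably leave much of it uncut, giving you few real ligation junctions. Micrococcal nuclease digests 50 µm liver well, whereas MboI does poorly above about 10 µm. The larger enzyme may diffuse less easily through crosslinked tissue, though that explanation is untested.

**Go down to 8–10 µm.** Properly fixed sections hold together at that thickness, even in hot SDS.

1. Fix small pieces for 4 h at 17°C in 1% paraformaldehyde, and quench with glycine. Your ladder is useful here, as a fixation check. Avoid days in 4%, which shuts out even micrococcal nuclease.
2. Section at 8–10 µm into ice-cold PBS. Try 0.5 mm/s and 0.75 mm amplitude first.
3. Give the sections 20 min on ice in lysis buffer containing 0.2% Tween-20.
4. Incubate in 1.2% SDS at 65°C for the full hour, followed by 1% Triton X-100 at 37°C for 15 min.
5. Leave them in MboI overnight at 37°C. Allow 2 h at 37°C for biotin fill-in and 8 h at 25°C for ligation, since these long incubations help the ends join.
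6. Stain, then dissect your patches.

The cutoff comes from a narrow set of conditions, and fatty tissue may behave differently. Run a thickness series with MboI first. On a gel, a suitable thickness gives a shortened smear that ligation turns back into a tight high-molecular-weight band. In the eventual library, look for about two thirds or more valid pairs after deduplication, with around four fifths of those within chromosomes.

You will be collecting partial nuclei, so budget two profiles per cell and at least 600 or so profiles per library. DNA mass divided by 6 pg gives diploid equivalents. Around 300 equivalents supports 200 kb bins, while 40 kb takes around 1,500.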